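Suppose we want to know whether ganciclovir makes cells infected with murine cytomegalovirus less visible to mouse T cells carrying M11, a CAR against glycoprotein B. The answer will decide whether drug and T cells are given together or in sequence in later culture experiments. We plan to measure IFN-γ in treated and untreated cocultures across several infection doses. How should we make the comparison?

Start with where the antigen goes. An infected cell displays glycoprotein B and releases particles carrying it. Either can stimulate M11, since purified virions alone elicit IFN-γ from these mouse T cells in vitro.

The measurement thus has two possible inputs, and an antiviral can lower both. Less IFN-γ cannot by itself mean less visible cells. Uninfected targets lack both inputs and an irrelevant CAR senses neither, so those controls cannot separate them.

It follows that particles must be offered alone. Culture 50,000 M11, irrelevant-CAR or non-transduced cells for 24 hours with medium, purified virions at multiplicities of 0.5–8, or 1 μg/mL anti-CD3 and anti-CD28. Also test time-matched cell-free supernatants from infected and uninfected cultures, with and without drug. These show whether released material suffices, without giving its share of the coculture signal.

It also follows that visibility needs its own measurements. With and without ganciclovir, stain surface glycoprotein B and measure specific lysis of infected cells relative to control T cells. Choose the schedule from those two results together.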